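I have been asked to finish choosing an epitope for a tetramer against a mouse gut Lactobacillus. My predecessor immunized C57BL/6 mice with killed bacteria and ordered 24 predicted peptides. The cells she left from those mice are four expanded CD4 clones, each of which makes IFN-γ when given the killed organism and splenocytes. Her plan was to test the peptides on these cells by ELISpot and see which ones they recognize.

Spot counts reflect how many plated cells recognize the added antigen. In bulk CD4 cells from a bacteria-immunized mouse, the response is probably shared among many epitopes, so a real one may barely register. With that material, I would prime new mice with peptides and use killed bacteria for recall.

These cells are clones, however. Every T cell in a well has the same specificity, so rarity cannot hide a match. Their response to killed bacteria also shows that their epitopes are naturally processed. I can follow her plan without immunizing anything else.

I will plate each clone with irradiated naive splenocytes, titrating clone numbers to get countable spots, and test the peptides individually. Medium and an irrelevant peptide will define background, while killed bacteria and ConA will confirm that the cells still respond. If a healthy clone ignores all 24, its epitope is probably missing from our list.

I will repeat any hit over a dilution series before ordering its tetramer. Staining colonized and sham-treated mice will then tell me whether colonization primes that specificity.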